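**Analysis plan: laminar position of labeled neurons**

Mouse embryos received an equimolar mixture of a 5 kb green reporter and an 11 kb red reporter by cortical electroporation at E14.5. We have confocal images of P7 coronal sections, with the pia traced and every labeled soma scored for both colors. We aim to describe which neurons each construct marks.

We will analyze green-only and double-labeled cells separately, because pooling could hide different birth cohorts. Although dilution would place the larger plasmid deep, we predict a superficial bias. Smaller DNA probably penetrates farther from the ventricle, additionally reaching older cells that settle deeper.

Within each brain, we will subtract the mean pial distance of double-labeled somata from that of green-only somata, treating animals as replicates. We expect positive differences of tens of micrometers, with broad overlap. Because supporting evidence is limited, we will add swapped fluorophores and a pair matched in length and supercoiling.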